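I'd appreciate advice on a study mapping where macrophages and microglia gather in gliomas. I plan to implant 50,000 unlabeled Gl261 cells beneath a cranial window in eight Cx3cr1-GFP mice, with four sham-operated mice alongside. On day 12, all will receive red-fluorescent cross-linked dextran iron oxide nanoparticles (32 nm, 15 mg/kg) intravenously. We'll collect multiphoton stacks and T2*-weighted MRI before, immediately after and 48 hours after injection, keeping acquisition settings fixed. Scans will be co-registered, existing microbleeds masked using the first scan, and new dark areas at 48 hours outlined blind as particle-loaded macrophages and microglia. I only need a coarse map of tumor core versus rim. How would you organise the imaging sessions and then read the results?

I'll follow a particle from the vein. For the first minutes it circulates, darkening vessels. Over hours it leaks through tumor capillaries and meets phagocytes. By 48 hours, little remains in blood, and most retained particles should sit in lysosomes, still magnetic and fluorescent.

Could a glioma cell or T cell take it first? To distort a coarse map, these would need to rival myeloid uptake across a whole region. T cells ingest very little, and glioma cells, although numerous, take up dextran particles far less avidly than macrophages, so I expect a minor contribution.

My particle also needs a way in. Microglia behind intact vessels may never meet it, so a pale rim can still contain many. Fresh bleeding could mimic uptake, but should be focal and is unlikely to redraw the map.

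I'd keep your plan: baseline MRI and stacks on day 12, injection, immediate imaging for a vascular reference, then the same fields on day 14. I'd define core and rim anatomically, mask baseline microbleeds, use shams for window-related signal, and confirm that red signal lies mainly within GFP cells. Then I'd compare the newly dark fraction of each region per mouse, reading it as particle-loaded macrophages and microglia, with GFP showing the unloaded ones within optical reach.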